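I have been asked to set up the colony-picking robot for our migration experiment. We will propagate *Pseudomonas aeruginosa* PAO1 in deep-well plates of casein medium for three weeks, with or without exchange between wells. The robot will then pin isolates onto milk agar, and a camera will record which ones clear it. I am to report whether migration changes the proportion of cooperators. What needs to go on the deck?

Milk alone would inflate my count. Casein passage brings up rpoS mutants, sometimes a quarter of the population, that make normal halos yet cheat. Lacking the aminopeptidase PaAP, they grow poorly alone, but when rare they outgrow cooperators.

So I need ammonium-free M9 agar containing 0.5% sodium pyruvate, with 0.5% N-acetyl-L-glutamate as its only nitrogen. Absent or marginal growth after 24 hours at 37°C suggests RpoS loss. I will pin every isolate onto that too, reserve positions for the ancestor and its rpoS null, and strike the failures from my cooperator tally.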